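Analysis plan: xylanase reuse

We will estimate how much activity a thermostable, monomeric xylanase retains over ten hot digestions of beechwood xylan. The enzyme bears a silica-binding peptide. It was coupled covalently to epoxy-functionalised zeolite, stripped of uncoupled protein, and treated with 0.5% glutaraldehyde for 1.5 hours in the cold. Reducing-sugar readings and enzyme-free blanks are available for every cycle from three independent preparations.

We will analyse the preparations as made. Weak, cold crosslinking permits leaching when a reversible peptide is the only anchor to bare zeolite, and about 10% glutaraldehyde can then be needed to build a retaining protein network. Our xylanase is already attached covalently through the epoxy groups, so its retention needs no such network and the 0.5% treatment stands.

For each preparation, we will subtract the blanks and calculate retained activity as 100 × cycle activity ÷ first-cycle activity. We will report the mean and standard deviation at each cycle.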